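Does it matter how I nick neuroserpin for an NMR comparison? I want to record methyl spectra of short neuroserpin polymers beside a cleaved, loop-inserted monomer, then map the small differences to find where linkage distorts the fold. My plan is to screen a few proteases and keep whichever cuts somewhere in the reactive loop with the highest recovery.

Choose by cut position before recovery. In α-1-antitrypsin, the convenient enzyme Glu-C cuts at P5–P4 and gives methyl shifts near the base of sheet A that resemble linkage strain. They all but vanish when small heat-induced polymers are compared with monomer cut at P1–P1′ by chymotrypsin. That benefit is unproven for neuroserpin, but the canonical cut is the place to begin.

Pick an enzyme suited to your loop. Neuroserpin has arginine at P1, so try a protease with trypsin-like specificity, such as its target tPA. Stop the digest with inhibitors, purify the cleaved monomer away from intact protein and any covalent complex, and confirm the cut site by mass spectrometry. Record monomer and polymer in identical buffer at a temperature both tolerate.

Then inspect the overlay without presuming agreement. If differences gather near the end of the inserted strand, see whether those peaks also move in a monomer cut elsewhere in the loop, which would make them weak evidence for distortion. Make the P1–P1′ product your working reference, even if another digest yields more.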